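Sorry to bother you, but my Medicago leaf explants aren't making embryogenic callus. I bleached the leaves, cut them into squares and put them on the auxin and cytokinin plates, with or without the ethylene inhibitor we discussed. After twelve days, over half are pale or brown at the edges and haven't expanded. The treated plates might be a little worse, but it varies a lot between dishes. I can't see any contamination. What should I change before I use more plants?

My best bet is bleach injury, so I would soften the sterilisation first. Twelve days is early for embryogenic callus, but healthy explants should be swelling by now, and damage in both groups means the inhibitor is not the main cause.

Try about 0.5% sodium hypochlorite with a drop of Tween for five to seven minutes, followed by at least three sterile rinses. Use young, just expanded leaflets from healthy plants about four to six weeks old. Crushing and drying are the next suspects, so cut on wet sterile paper with a fresh blade and plate immediately. Culture in darkness at about 24 °C.

A few leaves are enough to test this. Split their leaflets between your current and the gentler sterilisation, without inhibitor, and leave some uncut. Within a week, pale uncut leaflets point to bleach, while browning spreading only from cuts points to handling. If everything stays green but never swells, remake the medium with fresh hormone stocks. Check the genotype too, since R108 and 2HA respond well on their respective media, whereas A17 rarely makes embryos.

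Meanwhile, move surviving explants to fresh plates and give them another three weeks. Once controls grow reliably, bring the inhibitor back at a few doses, sharing each leaf across treatments. Medicago embryogenesis needs some ethylene, so a reduction then could be real.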